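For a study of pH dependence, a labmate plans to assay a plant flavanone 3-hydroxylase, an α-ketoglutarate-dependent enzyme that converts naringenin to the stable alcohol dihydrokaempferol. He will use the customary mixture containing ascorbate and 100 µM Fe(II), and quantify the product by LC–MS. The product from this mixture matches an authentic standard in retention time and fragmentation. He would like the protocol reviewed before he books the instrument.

The iron supplement deserves a second look when an enzyme's product might contain an O–O bond. NvfI is the cautionary example: with 100 µM Fe(II) it gives an isolable isomer of its natural endoperoxide, and the matching mass hides the substitution. For an enzyme of that kind, one starts without added iron and compares the products of supplemented and unsupplemented reactions.

Here the product is a stable alcohol, and no endoperoxide is being made or consumed. Its identity also rests on more than mass, since the compound formed in the presence of iron matches the authentic standard. The question that a paired comparison would address is therefore already answered.

Withholding iron could even make his measurements worse. Purified enzymes of this family are often only partly loaded with metal, so the rates might then reflect how much iron the preparation had retained.

He should make the ferrous stock fresh, include his usual no-enzyme blanks, and measure within the linear range. The protocol can go ahead with 100 µM Fe(II) as written.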